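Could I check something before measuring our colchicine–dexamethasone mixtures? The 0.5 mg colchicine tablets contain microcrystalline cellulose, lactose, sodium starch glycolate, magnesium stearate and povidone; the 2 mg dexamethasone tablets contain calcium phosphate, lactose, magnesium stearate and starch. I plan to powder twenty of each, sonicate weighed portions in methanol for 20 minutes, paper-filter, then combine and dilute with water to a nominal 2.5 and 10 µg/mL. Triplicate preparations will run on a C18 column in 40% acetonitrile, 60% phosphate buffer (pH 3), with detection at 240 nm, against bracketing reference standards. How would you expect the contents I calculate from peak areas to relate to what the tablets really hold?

Methanol dissolves both drugs readily, and twenty minutes of sonication should extract them from finely powdered tablets. To affect a peak area, anything else would have to dissolve, absorb at 240 nm and elute with a drug. Could the excipients manage that? Cellulose, starch, sodium starch glycolate and calcium phosphate essentially stay on the filter. A little lactose and magnesium stearate may get through, but neither absorbs appreciably at that wavelength. Povidone does dissolve, but it absorbs mainly at shorter wavelengths, and at roughly a few milligrams per tablet it would be diluted to some tens of micrograms per millilitre at most. I'd expect no more than a small disturbance near the solvent front, whereas both drugs absorb strongly and are retained on C18.

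Your calculated contents should therefore match the true average contents, to within roughly 2% with careful preparation. Compare each area with its bracketing standards, apply the dilution factors, and scale from the portion weighed to the mean tablet mass. Tablets made to label will come out near 0.5 mg and 2 mg.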